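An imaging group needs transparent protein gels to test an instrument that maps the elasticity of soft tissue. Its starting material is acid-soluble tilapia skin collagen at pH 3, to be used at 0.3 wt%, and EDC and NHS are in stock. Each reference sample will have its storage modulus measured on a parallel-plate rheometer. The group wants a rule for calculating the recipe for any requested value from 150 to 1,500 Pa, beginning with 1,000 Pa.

When this collagen is crosslinked without neutralization, fibrils are suppressed, so the measured modulus comes from chemical crosslinks. With collagen, salt and pH fixed, two variables remain: the EDC concentration, c, and the NHS:EDC molar ratio.

Calculating a recipe requires a regular response to c. Customary ratios of 0.5–1 lose linearity, while omitting NHS sacrifices half or more of the stiffness. Therefore set NHS = 0.1c.

A network needs a minimum number of links, and 10 mM EDC supplies too few for stability. Beyond about 100 mM, stiffness levels off without declining. Hence c should lie between 22 and 100 mM.

Because the slope decreases along this interval, one straight line will misplace intermediate targets. Cast gels at 22, 50 and 100 mM, measure them at 37 °C after 24 hours, and use the two points bracketing the target G:

c = c₁ + (G − G₁)(c₂ − c₁)/(G₂ − G₁).

If the upper two are near 800 and 1,500 Pa, then 1,000 Pa requires about 64 mM EDC and 6.4 mM NHS. Substitute your own readings, since lots can differ.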